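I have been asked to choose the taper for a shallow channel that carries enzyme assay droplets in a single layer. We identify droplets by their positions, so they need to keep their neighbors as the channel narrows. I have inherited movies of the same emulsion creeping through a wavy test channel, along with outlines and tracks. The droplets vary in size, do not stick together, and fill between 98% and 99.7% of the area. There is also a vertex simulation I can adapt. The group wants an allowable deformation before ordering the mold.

My answer depends mostly on when a shrinking contact gives way. The usual cutoff assumes that its end junctions touch, at center separation ℓ = α√((1−φ)/ρ), with α ≈ 2.0, packing fraction φ and number density ρ. But even non-adhesive contacts under slow shear can collapse with about one junction width still flat. The default could make me approve too much narrowing.

1. I will follow many disappearing contacts, logging flat length, junction width and junction center separation. My threshold is the onset of fast collapse, provisionally one junction width of flat contact. New movies at other frame rates and flow rates will test it.
2. I will measure φ at the droplet equators in each movie, since packing strongly affects yielding.
3. I will triangulate the centers, assign each triangle a tensor Q along its long axis with magnitude ln(aspect ratio)/2, and take the area-weighted mean.
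4. I will calculate the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate. The derivative follows the flow, and both terms get averaged over time before division.
5. Using q = sign(Vxx)Qxx, I will fit f = 1 − 0.5 exp[(q−Q*)/λ] for yield elongation Q* and width λ. Integrating dQxx/dt = fVxx should recover the observed shapes.
6. I will run quasistatic simulations at several cutoffs with our size spread and strain amplitude, choose α to match Q*(φ), and compare its ℓ with my imaged center separations.

An α near 4.4 is plausible, though that value is model dependent and rests on one emulsion system. These simulations become unreliable beyond ℓ√ρ ≈ 0.3, which would limit me to φ above about 0.995. For wetter batches I will work directly from the images.

Then I can choose a taper that keeps the shortest contacts above the measured threshold. It must stay well below Q*, where half the deformation is already irreversible, and the flow must leave droplets time to relax.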